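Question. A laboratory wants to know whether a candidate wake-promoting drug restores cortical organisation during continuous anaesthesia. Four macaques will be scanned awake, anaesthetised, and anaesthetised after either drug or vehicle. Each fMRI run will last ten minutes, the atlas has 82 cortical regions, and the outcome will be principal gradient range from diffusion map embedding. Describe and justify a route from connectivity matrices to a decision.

Model answer. The outcome is a derived quantity, separated from the recordings by choices about which values to keep and how to score their resemblance. Choices of that sort help set an assay's sensitivity. If weak values carry the change, or if the scoring crowds unlike things together, a real response may fade.

Accepting the conventional settings would keep roughly eight connections per region and pass them through normalized angle, which gives even non-overlapping profiles an affinity of 0.5. This combination can miss both contraction under anaesthesia and re-expansion with arousal. Reduced contrast is probably responsible, though that has not been tested. The laboratory could thus abandon a drug that works.

The design should span kernels and densities, because cosine or 50–90% density can pick up changes that normalized angle at 10% does not. Alpha has little influence and can remain at 0.5. The evidence comes from few animals, so no setting should stand alone.

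Register cosine at 10% density as the primary analysis. Also run normalized angle at 10%, 50% and 90%, entered in BrainSpace as sparsity 0.9, 0.5 and 0.1. Inspect each affinity graph for fragmentation, which can inflate range, and increase density throughout if it occurs. Report standardized effects for all variants. Credit the drug with restoring range if the primary analysis shows expansion relative to vehicle and the other settings agree in direction.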